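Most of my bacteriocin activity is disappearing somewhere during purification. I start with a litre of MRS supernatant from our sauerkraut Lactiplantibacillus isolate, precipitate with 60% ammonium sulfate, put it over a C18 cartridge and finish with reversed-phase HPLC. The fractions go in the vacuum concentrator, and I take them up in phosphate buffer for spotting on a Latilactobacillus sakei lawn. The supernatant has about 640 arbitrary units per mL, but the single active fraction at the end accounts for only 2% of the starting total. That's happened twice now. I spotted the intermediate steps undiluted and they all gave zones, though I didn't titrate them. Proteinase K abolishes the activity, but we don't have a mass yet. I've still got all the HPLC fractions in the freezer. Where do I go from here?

Recombine your HPLC fractions first. Lactiplantibacillus commonly makes two-peptide bacteriocins, such as plantaricins EF and JK, whose partners can separate on reversed phase. Each is weak or inactive alone, so your 2% could be one peptide missing its partner.

Pool equal proportions of every fraction and titrate that in twofold steps beside the active fraction alone, diluted to match. If activity jumps, test the active fraction with pools of the others, then with individual members of the pool that works. Include some retained cartridge eluate if you have it, to see how much you've restored. Keep both partners for mass spectrometry, and use PCR for plnEF and plnJK to help identify them.

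If pooling does nothing, the next suspect is loss on drying and redissolving, because these hydrophobic peptides stick to tubes and often dissolve poorly in neutral phosphate. Rinse the original tubes with 50% isopropanol containing 0.1% TFA and assay beside a solvent blank, letting the spots dry. Next time, use low-binding tubes, stop short of dryness and add 0.1% Tween 80 to the assay diluent, keeping it out of anything destined for MS.

Otherwise, the loss is probably earlier, since an undiluted spot can give a good zone after most of the activity has gone. On the next prep, titrate every step and discard, and multiply by volume to account for your starting 640,000 units. Collect any floating film after ammonium sulfate precipitation, as it can hold much of the bacteriocin, and go to 80% saturation if activity stays in solution. Activity in the cartridge flow-through calls for more sorbent, while activity that never emerges calls for stronger elution, such as 70% isopropanol with 0.1% TFA. Titrate the starting supernatant at pH 6.5 too, so lactic acid doesn't inflate your baseline.

If early recovery stays poor, replace precipitation with cation exchange, loading diluted supernatant at about pH 4 and eluting with 1 M NaCl.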